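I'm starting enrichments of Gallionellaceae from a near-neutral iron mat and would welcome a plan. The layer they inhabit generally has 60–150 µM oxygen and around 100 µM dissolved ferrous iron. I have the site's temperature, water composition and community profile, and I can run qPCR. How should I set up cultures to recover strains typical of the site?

Most people reach for semisolid gradient tubes, whose growth zone is several times poorer in oxygen than your mat and poorer still in iron. A liquid layer on flat FeS falls short too, as the bacteria drop with their precipitates onto a surface with virtually no oxygen.

Change the tube's floor first. Make a foundation of 0.5% agarose medium, then cast the FeS plug, containing 1.3% agarose, at 45° so it covers only one side. Cells can then gather on the remaining FeS-free shelf. For a 10 mL tube, use 1–2 mL of base, 0.5–0.8 mL of plug and 4 mL of liquid. Formulate the medium from your site's major ions, alkalinity and pH, and cap under ordinary air so enough oxygen reaches the bottom.

Spend two weeks confirming that sterile tubes give field O2 and Fe(II) at the shelf, revising plug size or depth as needed. Then incubate 100 µL inocula of 10^-4 to 10^-6 dilutions for 14 days, in darkness at site temperature, and screen shelf material by qPCR. Few habitats have been tried, so check your strains against the community profile.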